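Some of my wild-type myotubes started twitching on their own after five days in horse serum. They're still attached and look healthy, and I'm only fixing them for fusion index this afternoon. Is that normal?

Yes, that's normal. By five days in horse serum, myotubes can have assembled working sarcomeres and become excitable enough to contract on their own, especially in primary cultures. It's a sign of good differentiation, and it's usual for only some to do it.

Go ahead and fix this afternoon. Twitching myotubes can peel off, so handle them gently: rinse once with warm PBS containing calcium and magnesium, add 4% PFA down the side of the well, and leave it for 10 to 15 minutes at room temperature. Use a pipette rather than the vacuum, and don't let the wells dry. If any are starting to lift, skip the rinse and add an equal volume of 8% PFA straight to the medium. Fix any comparison groups at the same time, and they'll keep in PBS at 4 °C for several days.

For the fusion index, stain for myosin heavy chain (MF20 works well) with DAPI, then divide the nuclei inside myotubes by the total nuclei. Define a myotube as having at least two nuclei, or three if that's your lab's convention, and count five or more random fields per well. Choose those fields in the DAPI channel so the biggest myotubes don't draw your eye.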